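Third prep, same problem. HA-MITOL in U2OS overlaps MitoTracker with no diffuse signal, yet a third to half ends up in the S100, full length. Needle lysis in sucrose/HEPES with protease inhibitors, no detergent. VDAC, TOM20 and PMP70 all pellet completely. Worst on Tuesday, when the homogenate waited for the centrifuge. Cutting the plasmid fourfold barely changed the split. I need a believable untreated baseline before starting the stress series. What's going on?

MITOL is most likely leaving the membranes after you break the cells, as tagged MITOL can despite its four transmembrane segments. The clean imaging and Tuesday's delay both point that way. Your markers argue against unpelleted mitochondria or peroxisomes, the intact band against clipping, and the plasmid titration against simple overload. The mechanism is less certain, but p97 extracts MITOL from damaged mitochondria and may keep working in a homogenate, where protease inhibitors won't stop it.

Add the p97 inhibitor NMS-873 to the lysis buffer, starting at 10 µM, with a matched vehicle sample to check that it helps. Fresh 10 mM N-ethylmaleimide or 10 µM CB-5083 are alternatives. Split each homogenate and spin aliquots immediately and after 30 and 60 minutes on ice. Load equal cell equivalents. A rising S100 signal with a matching loss from the pellet confirms release, and any inhibitor that reduces it belongs in your lysis buffer. Don't pretreat the cultures, since that blocks real relocation under stress.

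If the split stays constant, dilute the S100 and spin at 200,000 × g for an hour. Pelleting suggests small vesicles lacking your markers. Otherwise, consider release during shearing or a chaperone-bound pool that staining misses.

For the baseline, if release persists, I'd use about 0.02% digitonin for five minutes on ice, putting released and retained material straight into SDS buffer. Check that LDH comes out and MITOL stays with TOM20. If you need isolated mitochondria, have the centrifuge cold and free before lysing.

Keep the time from lysis to spin identical throughout the stress series, with an untreated control in every batch, because a delay could masquerade as a stress response. Some S100 signal may remain, so confirm any shift by imaging.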